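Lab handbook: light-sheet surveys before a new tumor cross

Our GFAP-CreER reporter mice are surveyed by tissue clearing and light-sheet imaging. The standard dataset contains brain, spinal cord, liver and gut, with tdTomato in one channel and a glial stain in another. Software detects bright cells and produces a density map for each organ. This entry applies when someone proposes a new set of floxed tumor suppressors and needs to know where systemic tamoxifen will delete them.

Add an endothelial channel and inspect the vessels deliberately. Density maps hide rare cells, and glial stains cannot identify a vessel's lining. GFAP-CreER can recombine in a small share of skin endothelium, which is enough for angiosarcoma in nearly all mice when Pten, Trp53 and Ptpn12 are deleted together. Deleting only Pten and Trp53 produces no skin vascular lesions, so an earlier cross cannot clear the driver.

1. Induce reporter mice at the planned age and dose, and keep uninduced controls. Recombination depends on the regimen, and the controls reveal leak.
2. Collect the target organ and survey the others, including mediastinum and skin from the head, extremities and perianal region. These angiosarcomas favor those skin sites and occasionally arise in the chest. Image samples that look dark too.
3. Stain every tissue for CD31, skin first, and use PROX1 to distinguish lymphatics. Check antibody penetration, because unstained vessels cannot be scored.
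4. Segment CD31-positive vessels first, then search them for tdTomato. This step matters most. Verify candidates with confocal stacks and nuclear ERG, since light-sheet images can merge endothelium with adjacent glia and pericytes.
5. Report labeled endothelial cells over total endothelial cells at each site. With none among N, the 95% upper bound is roughly 3/N, or 0.1% for 3,000 cells. Sample several regions and mice because labeling can cluster.
6. If endothelium is labeled, co-stain CD31 with Cre to test for current expression. Watch the cohort for dark skin lesions, which may require euthanasia before brain tumors develop.
7. Examine any vascular tumor by histology, immunostaining and PCR for recombined alleles. A malignant, CD31-positive, PROX1-negative lesion supports angiosarcoma. Test its origin with an endothelial driver such as Tie2-CreER.

This behavior is known from one mainly FVB line, so measure each line, background and induction age separately. Labeling establishes a risk, while the genes deleted determine whether tumors follow.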